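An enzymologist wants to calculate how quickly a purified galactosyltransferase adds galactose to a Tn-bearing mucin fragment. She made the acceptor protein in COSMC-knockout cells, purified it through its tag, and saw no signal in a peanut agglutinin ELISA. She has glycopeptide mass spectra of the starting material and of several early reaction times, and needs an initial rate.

Measured product equals new product plus whatever the cells supplied. Deleting the chaperone COSMC spares the synthase gene, C1GALT1, so cells may supply minor core 1 that escapes the ELISA yet appears by MS. The baseline therefore cannot be assumed to be zero.

Search every time point, including zero, for Hex1HexNAc1 (+365.1322 Da) alongside Tn (+203.0794 Da) on serine and threonine. With P as calibrated core 1 concentration, rate = [P(t) − P(0)]/t. Reports of this background conflict, so measure yours. If the acceptor must start without core 1, knock out C1GALT1 and verify the protein.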